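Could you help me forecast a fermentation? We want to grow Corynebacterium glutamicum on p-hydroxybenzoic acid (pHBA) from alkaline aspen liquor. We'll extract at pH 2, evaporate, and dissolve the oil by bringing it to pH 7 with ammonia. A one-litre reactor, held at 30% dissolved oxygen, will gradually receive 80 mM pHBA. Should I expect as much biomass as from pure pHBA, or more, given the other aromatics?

Oxygen supply is the common concern with aromatic substrates, but your controller covers it. I would look at the instruction to bring the oil to pH 7, which specifies an endpoint and leaves the quantity of base open. In a crude extract, that quantity depends on all the acids present. Two feeds with identical substrate concentration and pH can thus differ severalfold in salt.

Poplar oil made your way can consume about four moles of ammonia per mole of pHBA, probably because other acids are extracted alongside it. If your aspen behaves similarly, you will add some 320 mM ammonium, against 80 mM with pure substrate. For Novosphingobium aromaticivorans, such a feed inhibits more than its extra aromatics help, though organic inhibitors may share the blame. Your organism may tolerate considerably more ammonium, so I can't give you a yield. I would budget for no bonus, and wouldn't read a shortfall as an inability to use wood-derived pHBA.

Titrate a little oil, assay its pHBA, and calculate the ammonium-to-pHBA ratio. Then grow your strain on pure pHBA with ammonium salt spanning the predicted load. For the feed itself, I would extract twice at pH 5.5 with equal volumes of ethyl acetate, check recovery, and back-extract into plain water before concentrating and neutralizing. This should bring the ratio near 1. Choose your total dose so that ratio times pHBA, plus ammonium from pH control, stays below the limit you measure.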